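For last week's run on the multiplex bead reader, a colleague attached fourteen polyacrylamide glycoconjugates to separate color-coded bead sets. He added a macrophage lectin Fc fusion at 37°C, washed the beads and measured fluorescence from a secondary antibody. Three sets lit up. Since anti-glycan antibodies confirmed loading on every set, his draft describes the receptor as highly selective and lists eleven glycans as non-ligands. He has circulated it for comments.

As drafted, the result could make the receptor look more selective than it is. Beads display synthetic conjugates just as plates do, and all fourteen sets share one carrier. A glycan that an antibody finds may still be badly spaced or out of reach for the receptor.

The main revision is to add a human serum albumin version of every glycan, with beads bearing each glycan-free carrier. Record structures, spacers and loading, verify attachment, and titrate both panels at 37°C and 4°C. Correct each against its own carrier and never average the two. Evidence for carrier effects is limited and does not establish albumin as better, so keep both.

Next, stain glycosyltransferase-transfected cells and empty-vector controls to see whether natural display supports the pattern. Confirm hits by soluble conjugate competition from about 400 µg/ml, including a non-binding competitor.

List specific binding on either carrier with its conditions. Write "no detectable binding" only after controlled failure on both at both temperatures. Anything tested in one form only and negative, or contradicted by the cells, stays unresolved.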